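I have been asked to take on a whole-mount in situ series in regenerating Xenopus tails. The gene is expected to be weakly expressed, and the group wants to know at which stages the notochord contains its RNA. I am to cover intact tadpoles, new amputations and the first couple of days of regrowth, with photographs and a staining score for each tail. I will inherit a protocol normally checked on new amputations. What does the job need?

I need to be able to interpret a blank, and the inherited protocol does not give me that. Conditions that stain a newly cut notochord can leave it pale a day later and empty in intact tadpoles. That is known only qualitatively, from two weak genes, but mine is weak too. Probably the wound lets reagents in until it closes. If I simply score the series, I could report downregulation that never occurred.

So my first run will be built around one-day tails. I will fix them as one batch and then trim the healed tip from half. Trimming after fixation means that I change the way in without provoking new expression. Each half gets antisense and sense probes under the usual conditions. Tails fixed right after amputation go in alongside, to tell me whether the run worked at all.

I should have a fallback ready. I would try proteinase K for 15 minutes, starting at the customary 10 µg/mL at room temperature, with 10-minute washes in PBS containing 0.2% Tween and 24 hours in BM Purple with levamisole. That combination can reveal xRas-dva1 and xRas-dva2 in one-day and two-day notochords, though it is unclear which steps are required. I will set any new times on healed tails and put the sense controls through the same treatment.

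Success with healed tails will not guarantee success with intact animals, so I will also cut some of those once they are fixed.

My rules for the first run are these. If sense tails are colored too, I count that signal as background. If both halves are pale, I develop longer and keep scarcity or a real drop in mind. If both stain specifically, I keep the inherited protocol. If only trimmed tails stain, I open the regenerating samples after fixation and then score the series.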